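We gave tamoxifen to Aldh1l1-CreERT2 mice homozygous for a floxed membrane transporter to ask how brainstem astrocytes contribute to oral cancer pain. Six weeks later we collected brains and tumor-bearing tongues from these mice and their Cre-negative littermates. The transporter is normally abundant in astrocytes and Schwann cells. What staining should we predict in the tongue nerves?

Predicting "unchanged" would wrongly confine this driver to astrocytes. Tongue Schwann cells also express Aldh1l1, so expect lower staining in Cre-positive nerves.

Suppose Schwann cells supply a fraction f of the signal, and a fraction r of them lose both alleles. After time t, protein with half-life h has decayed by 1 − 2^(−t/h). The remaining signal is therefore roughly 1 − f × r × (1 − 2^(−t/h)).

Evidence on the size of the drop is thin. Co-stain your tongues for Aldh1l1 and S100, and compare transporter intensity in S100-positive areas with tamoxifen-treated Cre-negative littermates.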